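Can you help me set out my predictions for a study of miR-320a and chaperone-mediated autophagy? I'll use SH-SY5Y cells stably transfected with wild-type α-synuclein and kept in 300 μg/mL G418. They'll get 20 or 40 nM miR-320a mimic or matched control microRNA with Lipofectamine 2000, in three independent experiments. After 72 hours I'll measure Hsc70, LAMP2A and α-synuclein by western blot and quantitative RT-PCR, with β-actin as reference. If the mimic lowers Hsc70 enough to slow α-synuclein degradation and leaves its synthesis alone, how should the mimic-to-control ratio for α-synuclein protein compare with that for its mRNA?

Hsc70 delivers α-synuclein protein to LAMP2A for lysosomal uptake, so lowering Hsc70 lengthens the protein's lifetime without requiring any change in its message. Stable overexpression might shift baseline Hsc70 or LAMP2A, but mimic and control cells come from the same line and share that baseline. It could influence the size of the response, but it would not change the direction when degradation slows as you propose.

At 72 hours, the protein ratio should therefore exceed the mRNA ratio, with protein above 1 and mRNA at about 1. The gap should be wider at 40 nM if that dose suppresses Hsc70 more than 20 nM does.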